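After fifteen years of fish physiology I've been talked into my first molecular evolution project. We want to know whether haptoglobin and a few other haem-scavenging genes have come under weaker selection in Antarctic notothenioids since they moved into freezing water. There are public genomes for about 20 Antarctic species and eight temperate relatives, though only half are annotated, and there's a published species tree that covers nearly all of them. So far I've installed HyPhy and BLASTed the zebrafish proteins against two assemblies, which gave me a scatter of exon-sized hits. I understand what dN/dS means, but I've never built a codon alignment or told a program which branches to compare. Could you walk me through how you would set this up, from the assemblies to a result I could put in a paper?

I'd use HyPhy's RELAX on one codon alignment per gene. First extract coding sequences from every assembly with miniprot, which joins your scattered exons, using proteins from an annotated temperate notothenioid. Confirm orthology with flanking genes and a quick gene tree. Record frameshifts, premature stops and missing genes, checking them against raw reads. Real losses are results, so report them separately.

Align with MACSE, which preserves codons, then inspect by eye, mask doubtful stretches and remove stops and frameshift symbols. Prune the published tree to match each alignment, dropping species it lacks.

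In phylotree.js, label the Antarctic tips and internal branches Test and the temperate ones Reference. Leave the Antarctic stem unlabelled, since it spans the transition. Then run:

hyphy relax --alignment hp.fasta --tree hp.nwk --test Test --reference Reference

A significant K below 1 indicates relaxation, and above 1 intensification. All Test branches share one K, so one lineage can drive the result while another goes the opposite way. Before concluding, test each major Antarctic subclade with more than a few short branches against the same Reference, leaving the others unlabelled. If directions conflict, report them separately and avoid a clade-wide claim.

Repeat each fit to check convergence, and correct p-values across genes and subclades. Also rerun without icefishes, whose haemoglobin loss could explain relaxation independently of cold, and run about 50 unrelated genes to see whether any shift is genome-wide.

Report K, likelihood ratios, adjusted p-values and the labelled tree, noting that a single Antarctic origin limits claims about cause. Take haptoglobin all the way through before scripting the rest.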